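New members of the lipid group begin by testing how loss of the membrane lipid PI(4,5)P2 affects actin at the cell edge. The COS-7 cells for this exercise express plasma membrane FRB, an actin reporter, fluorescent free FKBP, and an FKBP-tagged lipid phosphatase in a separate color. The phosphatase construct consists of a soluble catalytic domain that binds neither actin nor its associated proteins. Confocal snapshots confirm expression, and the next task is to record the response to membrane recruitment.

Recruitment can stall when actin retains a fusion, as appears to happen with full-length DAAM1. Such proteins need a latrunculin pulse to release them. This soluble domain has no attachment to actin, so use rapamycin alone.

1. Film several minutes of baseline, so that each cell serves as its own reference.
2. Add 1 µM rapamycin while imaging, because a freely diffusing fusion should arrive within minutes. Continue for tens of minutes to follow actin.
3. Confirm that the phosphatase and free FKBP both move. If neither does, check the drug and anchor, since both proteins depend on them.
4. Divide mean intensity in the cell's outermost 1 µm by that in the cytoplasm, for the phosphatase and for actin. This relates the response to the enzyme's arrival.
5. Examine each region's intensity as well, because a change in either can shift the ratio.
6. Repeat with solvent alone and with a catalytically inactive domain, to separate lipid breakdown from the effects of handling and recruitment.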